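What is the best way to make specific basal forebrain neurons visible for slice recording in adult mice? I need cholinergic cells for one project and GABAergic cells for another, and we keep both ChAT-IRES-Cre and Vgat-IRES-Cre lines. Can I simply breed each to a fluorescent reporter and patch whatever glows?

For ChAT, you usually can. Crosses and adult Cre-dependent AAV are similarly specific here, with upwards of roughly nine in ten labeled cells being cholinergic. Outcomes vary by lab and mouse, so whichever you pick, check that at least 95% of fluorescent cells stain for ChAT.

For Vgat, choose virus. A cross retains label from developmental Cre activity and can include most of the region's cholinergic neurons. Give adults about 30 nl of a DIO fluorophore AAV, allow four weeks before patching, and verify with Vgat in situ hybridization.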